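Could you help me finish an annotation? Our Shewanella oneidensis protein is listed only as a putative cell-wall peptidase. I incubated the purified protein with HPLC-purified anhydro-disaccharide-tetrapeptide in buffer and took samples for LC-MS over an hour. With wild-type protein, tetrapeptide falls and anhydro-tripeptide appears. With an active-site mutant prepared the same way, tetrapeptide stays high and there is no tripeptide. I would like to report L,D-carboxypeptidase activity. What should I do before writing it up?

Your reading is sound. A tetrapeptide-to-tripeptide shift is ambiguous when the fragments are extracted from cells, because they inherit their stems from the wall, where L,D-transpeptidases also make tripeptide. You supplied a defined substrate to purified protein. There is no wall turning over in the tube, so the tripeptide was made from the substrate you added. You do not need sacculus profiles or an import mutant to support this claim.

Finish it as an ordinary enzyme characterization.

1. Confirm the product by retention time and fragmentation. It should be lighter than the substrate by one alanine residue, or 71.037 Da.
2. Use standards to check that the tripeptide formed accounts for the tetrapeptide consumed.
3. Run a buffer blank and a known L,D-carboxypeptidase alongside your samples. Your inactive variant already argues against a contaminating enzyme.
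4. Offer the corresponding pentapeptide, which should remain intact.
5. Measure initial rates with independent protein preparations.

Then report L,D-carboxypeptidase activity in vitro on this substrate. Where the protein resides in the cell is a separate question.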